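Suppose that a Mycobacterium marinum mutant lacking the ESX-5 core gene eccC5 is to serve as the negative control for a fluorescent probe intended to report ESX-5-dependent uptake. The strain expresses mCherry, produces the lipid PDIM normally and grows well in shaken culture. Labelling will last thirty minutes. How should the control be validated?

PDIM loss during culture is the familiar concern, but this strain still produces it. More telling is its good growth without a normally essential gene, because recovery from such a loss enriches cells with some independent relief. Yeast carrying a CRISPR plasmid with a repeated promoter offer a comparison, since the largest colonies have probably dropped the burdensome editing machinery.

Here relief can come from a permeable outer membrane. The probe might enter the control by that route, and a useful reagent would be rejected as nonspecific.

Such permeability can coexist with normal PDIM, so validation must measure the barrier. Overlay parent, mutant and complemented mutant on 7H10 in triplicate, and add discs carrying 200 µg ampicillin and 25 µg clavulanic acid. Hypersensitivity that outlasts complementation, with PE_PGRS secretion restored, indicates a secondary defect. The complemented strain then becomes the proper comparator for the mutant's fluorescence.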